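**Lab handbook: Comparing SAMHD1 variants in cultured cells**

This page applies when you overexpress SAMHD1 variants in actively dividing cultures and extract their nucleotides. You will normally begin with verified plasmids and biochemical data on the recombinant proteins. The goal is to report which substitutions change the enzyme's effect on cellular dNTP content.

1. Choose a catalytic-site mutant, such as D207N, as the null, because cellular conditions should not restore a broken active site.
2. Anticipate partial depletion from D137A, with pools between empty vector and wild type. Regulatory mutants that seem inactive when purified can still work when overexpressed.
3. Match protein levels by immunoblot, because unequal expression can mimic a difference in activity.
4. Test both mutants beside vector and wild type before the main experiment. Other groups' findings are inconsistent, so the order needs confirming in your cells.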